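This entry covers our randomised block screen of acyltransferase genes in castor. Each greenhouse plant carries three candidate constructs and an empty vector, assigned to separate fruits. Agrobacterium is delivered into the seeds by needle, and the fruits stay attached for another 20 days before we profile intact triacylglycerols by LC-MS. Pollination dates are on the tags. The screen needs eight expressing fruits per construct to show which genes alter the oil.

A schedule that treats the youngest fruits, to get ahead of oil deposition, would leave the blocks empty. Nearly all seeds injected 20–30 days after pollination abort within 20 days.

1. **Inject every block at about 40 days.** Oil synthesis is then fastest and survival is workable. Older seeds have little oil left to make.
2. **Allow for losing 50–60%.** Divide fruits needed by the product of the survival and expression fractions. Assuming 0.4 and 0.5, eight usable fruits require 40 injections per construct.
3. **Prepare a dilute suspension.** Pellet AGL1 at optical density 0.2 and resuspend in an equal volume of MS with 30 g/L sucrose and 100 µM acetosyringone, which promotes gene transfer.
4. **Pierce the endosperm with a 0.33 mm needle.** Add a second hole to relieve pressure, then deliver about 300 µL. These settings are not proven optima, and the losses above still apply.
5. **Confirm expression and compare with same-age controls.** Existing oil dilutes differences. Tally abortion by construct too, because uneven survival can bias the ranking.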